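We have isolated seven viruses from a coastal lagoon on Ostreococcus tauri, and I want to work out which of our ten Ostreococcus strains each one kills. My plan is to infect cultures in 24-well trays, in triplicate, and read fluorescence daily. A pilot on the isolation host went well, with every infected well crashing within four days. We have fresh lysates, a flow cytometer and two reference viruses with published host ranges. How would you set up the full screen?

Run every virus and strain pair in soft agarose as well as in liquid, using the same lysate, starter cultures, light and temperature. On less susceptible hosts, liquid alone can miss something like half the pairs that clear on plates. Occasionally a pair lyses only in liquid, so you need both. Triplicate wells cannot expose this, and your pilot is little reassurance, because highly susceptible hosts tend to lyse either way.

1. Embed exponentially growing cells in medium with 0.15% agarose. Spot 3 µl of each lysate in duplicate. At seven days, score clearing as strong, small or turbid, or absent.
2. Start the wells at about 10^6 cells and 10^7 virus particles per ml. Follow fluorescence for about fifteen days, dividing infected readings by control readings. Examine whole curves for slow lysis or regrowth.
3. Count particles in all cultures and calculate ln(final concentration / initial concentration), since virus can accumulate without visible lysis. Confirm increases by titrating on the isolation host against a cell-free control.
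4. Repeat pairs that disagree using a dilution series. Concentrated lysate might clear a spot without replicating, whereas discrete plaques at high dilution indicate propagation.
5. Put both reference viruses through the same tests. Their published patterns may no longer hold, whether through evolution or differences in procedure.
6. Report plate lysis, liquid lysis and virus production separately. Call reproducible disagreements "assay-dependent" and double negatives "no detected lysis".

If a strain will not grow in agarose, vary the dose in liquid and confine your conclusion to that format.

The evidence for the size of the gap is narrow, so measure it in your panel and apply no correction factor. Its cause is also unsettled. Growth conditions, dose and the ease of seeing local clearing could all contribute.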